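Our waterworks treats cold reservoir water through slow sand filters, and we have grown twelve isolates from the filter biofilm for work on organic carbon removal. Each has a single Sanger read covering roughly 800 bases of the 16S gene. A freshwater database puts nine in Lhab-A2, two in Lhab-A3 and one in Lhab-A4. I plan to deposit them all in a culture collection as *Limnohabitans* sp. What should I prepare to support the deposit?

Nine of your names rest on Lhab-A2, a tribe that appears to contain both a *Limnohabitans* lineage, LimD, and relatives of *Polaromonas*. Even an excellent match could belong to either. With so few bases separating these genera, slight misalignment of the references can create a false group, and any tree program given that alignment inherits the mistake. How often this causes wrong names is unknown, so test your own strains.

Begin by collecting references from across all three tribes. Add nearly complete genes from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other adjacent genera. A misplaced reference can only join its real relatives if they are present.

Next comes the essential step. Strip the gaps from every sequence, references included, and align them afresh with your reads in MAFFT. Choose the substitution model that fits the data, perhaps GTR+Γ+I, and infer both maximum likelihood and Bayesian trees.

Run the analysis again on the database's alignment, and again with all sequences cut to your 800 bases. Believe the groups that keep their support at both lengths after realignment. See whether each tribe remains one clade and, if it divides, which branch takes your isolates.

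Then inspect any probe sites your reads reach. Within Lhab-A2, having both the R-BT065 and Rho-BAL47 targets supports LimD, while lacking both supports the *Polaromonas* side. Do not reject your Lhab-A3 strains for lacking R-BT065, as that is normal in this *Limnohabitans* lineage.

Since you have cultures, check the tree against the more variable 16S–23S spacer, watching for operon copies that differ. This is especially useful because LimD was defined only from environmental sequences.

Deposit under a genus name when placement holds and the available signatures agree. Use the family and tribe for the rest, including the Lhab-A4 strain, whose tribe's membership in *Limnohabitans* is unresolved.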